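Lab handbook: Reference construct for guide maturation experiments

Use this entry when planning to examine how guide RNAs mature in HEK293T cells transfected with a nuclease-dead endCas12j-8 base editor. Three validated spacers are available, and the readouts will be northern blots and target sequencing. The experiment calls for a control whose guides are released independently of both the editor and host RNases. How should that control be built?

1. Flank every guide with an upstream hammerhead and a downstream HDV ribozyme. These cleave themselves, providing the independent release required.
2. Check guide sizes by northern blot, including cells without editor, because editing alone doesn't demonstrate cleavage.
3. Don't simplify this control. For ordinary three-site editing in transfected HEK293T cells, this RuvC-dead editor works with only direct repeats between spacers, so internal ribozymes are unnecessary. However, that array may rely on the protein or host RNases, which your control must bypass. Keep both ribozymes around each guide.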